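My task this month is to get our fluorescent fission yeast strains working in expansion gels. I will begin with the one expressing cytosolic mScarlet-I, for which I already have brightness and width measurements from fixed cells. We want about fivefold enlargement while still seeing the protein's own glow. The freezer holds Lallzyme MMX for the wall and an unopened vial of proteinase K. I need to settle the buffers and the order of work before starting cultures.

My instinct is to minimize proteinase K and block every other protease. But the fixed cytoplasm has to be cut enough to spread, and at this low dose Lallzyme's side activity seems to do some of that cutting. I should budget the two digestions together. An inhibitor could leave me with cells that barely expand, so it stays out.

I can save signal elsewhere. Detergent followed by Lallzyme can cost about a third of the brightness, so I will skip permeabilization. Polymerization radicals also attack the tag, which calls for glutathione.

First I will calibrate the vial, using casein, Folin reagent and a tyrosine curve at 660 nm. My nominal dose will be the target divided by the fraction of labeled activity I find.

Then I will fix for 10 minutes with 3.2% paraformaldehyde and 0.1% glutaraldehyde, wash with PBS, and exchange twice into citrate/phosphate, pH 5.8, with 1.2 M sorbitol. About 6 OD units go into 1 ml of that buffer with only Lallzyme added, for two hours at 30°C. I will start at 100 mg/ml and test our lot, since 10 mg/ml is also in use.

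Next come two washes in PBS with 1.2 M sorbitol, a night in that solution with 0.1 mg/ml Acryloyl-X, and another wash. The gel gets 0.05% fresh glutathione. Once set, it receives a true 3 U/ml proteinase K in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl for 30 minutes at 37°C, followed by water.

I want cells and counterstained nuclei five times wider, without fuzzy cytosolic edges. Losing about half the fluorescence is normal. Since the case against inhibitors comes from a single lab, I will carry one PMSF tube alongside to check it.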